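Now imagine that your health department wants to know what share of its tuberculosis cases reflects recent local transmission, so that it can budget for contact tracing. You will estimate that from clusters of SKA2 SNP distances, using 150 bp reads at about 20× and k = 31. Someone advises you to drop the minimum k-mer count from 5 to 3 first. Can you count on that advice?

Yes. For simulated reads like yours, a count of 3 finds about nine SNPs in ten, much as read mapping does, and rarely invents one. Leave it at 5 and you can lose most of them, because the error filter removes real k-mers too. Distances shrink, separate clusters merge, and you overestimate local transmission. The exact gain in real reads isn't established, so let your counts settle the number. Run `ska cov` on your shallowest isolates, rebuild everything with the lower `--min-count` it supports, and estimate your clustered share from those distances.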